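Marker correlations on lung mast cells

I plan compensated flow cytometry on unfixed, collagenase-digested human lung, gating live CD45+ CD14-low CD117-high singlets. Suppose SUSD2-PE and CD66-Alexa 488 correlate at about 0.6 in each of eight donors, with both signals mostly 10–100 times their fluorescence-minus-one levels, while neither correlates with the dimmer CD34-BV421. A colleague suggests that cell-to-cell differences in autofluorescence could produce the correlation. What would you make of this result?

Autofluorescence is a reasonable thought, since granular lung cells can glow in both the Alexa 488 and PE channels. However, your fluorescence-minus-one controls already include that background. With signals 10–100 times higher, it contributes only about 1–10% of each measurement. To generate a correlation of 0.6, it would have to account for more than half the variance in the two channels, which is implausible at those intensities. It should also affect the dimmer CD34-BV421 signal most, yet that correlates with neither marker.

Residual Alexa 488 spillover into PE fails for a similar reason, because the control lacking PE still contains the CD66 stain and sits far below the SUSD2 signal. Larger cells might carry more of every surface protein, but a dominant size effect should tend to pull CD34 along too, provided it is measurably above background. Checking within a narrow scatter gate would show any contribution.

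I would take this as real, moderately strong covariation of surface SUSD2 and CD66 on lung mast cells, consistent across your eight donors. Autofluorescence is much too small to explain it, although the correlation alone does not establish shared regulation or a distinct subset.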